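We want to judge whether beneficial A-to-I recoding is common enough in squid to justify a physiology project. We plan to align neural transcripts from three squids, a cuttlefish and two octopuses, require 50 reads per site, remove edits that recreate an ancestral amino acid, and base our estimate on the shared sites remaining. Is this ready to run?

One of your steps uses a site's history to decide what it is good for today. A filter like that separates two explanations only if they predict different histories. Otherwise it throws out examples of both.

Editing that compensates for a lost G will often restore an old amino acid. So will editing that usefully supplies two variants, because both must be tolerated and the old one has already worked. You could therefore lose beneficial sites and shelve a good project, while keeping nonrestorative sites that now prefer G.

Restoration shows only that G was once tolerated, so keep every site and ask what would follow if editability were worthless. For each ancestor-to-descendant path, call ancestral editing from two other species, at least one descended from that ancestor. Count recoding and synonymous sites edited above 10% (N, S) and below 5% (Nw, Sw). If weak sites prefer A and stronger unwanted editing is purged at least as efficiently, at most NA = S × Nw/Sw strong recoding sites prefer A. Expect at least NA × RN + (N − NA) × RS replacements by G, where RN and RS are background nonsynonymous and synonymous A-to-G rates, and test for a shortfall by simulation.

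Labs disagree, for unresolved reasons, on whether coleoid recoding sites become G unusually rarely or unusually often. Before committing to the project, vary the species sampled and the ancestral editing rule, one at a time.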